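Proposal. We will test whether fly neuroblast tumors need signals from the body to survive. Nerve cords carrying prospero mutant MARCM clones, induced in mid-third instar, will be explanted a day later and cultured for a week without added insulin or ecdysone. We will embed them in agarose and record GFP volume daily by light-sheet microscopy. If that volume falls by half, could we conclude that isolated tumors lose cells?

Review. The treatment could affect both whether cells survive and whether they can be seen. Deprived cells often cut back synthesis, and when detection depends on one of their products, those most affected vanish from the record first. Something comparable occurs when cell killing is triggered in fly discs. Cells far into death show little of a stress reporter, probably because dying depletes it, and are mistaken for cells that never responded.

In your explants, isolation supplies the deprivation and GFP is the product. A halved volume could reflect fewer cells, smaller cells or unlabelled cells, so you might infer a survival signal that doesn't exist.

In intact larvae kept from pupariating, late-induced prospero neuroblasts turn quiescent-like in about a week, and many become GFP-negative while remaining Miranda-positive. Whether explants do so needs checking. Fix sets at three days after induction and at the endpoint, and stain for Miranda, GFP, DNA and phospho-histone H3. Locate surplus neuroblast clusters by Miranda alone and count every member. Stable numbers with a declining green fraction would indicate label loss. If the Miranda count drops too, follow up with direct assays for death and differentiation.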